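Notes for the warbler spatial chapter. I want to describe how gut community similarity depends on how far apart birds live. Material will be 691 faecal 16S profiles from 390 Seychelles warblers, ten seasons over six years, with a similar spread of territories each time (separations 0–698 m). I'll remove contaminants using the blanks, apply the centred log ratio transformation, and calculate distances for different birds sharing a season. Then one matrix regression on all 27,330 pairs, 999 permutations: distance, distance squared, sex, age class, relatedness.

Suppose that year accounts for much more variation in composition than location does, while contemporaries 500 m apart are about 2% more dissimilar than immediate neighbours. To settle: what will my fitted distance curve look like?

Euclidean distance between centred log ratio profiles measures how different two communities are, and the regression asks how that difference changes with the separation between birds. What the curve can reflect therefore depends on which pairs go in. All possible comparisons among 691 samples would give about 238,000 pairs, but my 27,330 include only different birds sampled in the same season.

Could the large year effect still create a spatial trend when I pool them? A shift shared by all birds in a year moves both members of a pair together and cancels from their distance. Seasons could also differ in how variable the birds are, but to produce a slope, the more variable seasons would have to contribute disproportionately many widely separated pairs. I am sampling a similar spread of territories each time, so those differences will add scatter at all separations without appreciably tilting the curve. Pooling the seasons is fine.

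The fitted curve should therefore show a shallow rise in dissimilarity with separation, reaching about 2% above the neighbour value at 500 m. For illustration, if neighbours average 80 distance units, birds 500 m apart will average about 81.6. Plotted as similarity, this is a slight decline. Individual pairs will scatter widely around it, and location will explain little of the total variation.

The 2% contrast does not fix whether the rise is straight or levels off, which is what the squared term will estimate. The curve will be least precise near 698 m, where pairs are scarce. I'll run the model as planned, plot its predictions with sex, age class and relatedness held constant, and describe birds living closer together as having slightly more similar gut communities within a season.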